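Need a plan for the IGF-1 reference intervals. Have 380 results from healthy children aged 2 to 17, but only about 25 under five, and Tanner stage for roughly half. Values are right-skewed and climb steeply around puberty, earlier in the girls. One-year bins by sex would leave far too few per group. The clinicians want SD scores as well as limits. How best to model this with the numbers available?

I'd model age continuously using the LMS method, separately by sex, in R's gamlss package (BCCG family). Use penalized splines with about 4 to 6 degrees of freedom for the median, and keep variability simple and skewness constant. The SD score is ((result/M)^L − 1)/(L × S), with limits at ±1.96.

Check worm plots and that about 2.5% fall beyond each limit, then bootstrap confidence intervals. If the fits are unstable, use fractional polynomials on log IGF-1.

Label the under-five limits provisional and recruit there first, or verify published intervals for your exact assay, which may be the better choice throughout if your limits are wide.

Leave Tanner stage out of the main model, but provide approximate stage summaries and warn that early or delayed puberty distorts age-based scores.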